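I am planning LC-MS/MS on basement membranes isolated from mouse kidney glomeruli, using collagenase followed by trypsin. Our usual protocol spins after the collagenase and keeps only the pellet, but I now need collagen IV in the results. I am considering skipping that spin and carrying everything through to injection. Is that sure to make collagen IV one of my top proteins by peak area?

No, a top rank is not guaranteed, but make the change. Discarding the collagenase supernatant throws away released collagen IV, and no search can recover it.

In isolated retinal vascular basement membranes, keeping the whole digest leaves collagen IV a leading component, at roughly an eighth to a fifth of matrix signal. Expect to detect it in glomeruli too, but don't assume that rank, share or chain ratio in another tissue.

Run a few pilot replicates. Reduce, alkylate and trypsinize in the collagenase tube, check that nothing insoluble remains, and desalt everything. Divide the summed peak areas of all collagen IV chains by the total for matrix proteins, and note the chain ratios.

If abundance matters, search one digest with trypsin specificity and again with relaxed specificity plus hydroxyproline. If the share rises substantially, try the broader search or NC1 peptide standards. If both signals are weak, look for residue and immunoblot the starting material. Drop the spin, and let your pilot set the baseline.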